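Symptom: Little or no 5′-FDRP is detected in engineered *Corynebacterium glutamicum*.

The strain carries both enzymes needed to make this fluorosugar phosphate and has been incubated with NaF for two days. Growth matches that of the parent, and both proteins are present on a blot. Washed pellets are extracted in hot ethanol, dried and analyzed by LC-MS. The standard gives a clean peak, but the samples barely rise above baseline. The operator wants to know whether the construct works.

Most people first extract a bigger pellet. That helps little if the product was poured off after centrifugation.

Inject the culture supernatant before changing anything, using submicromolar standards made up in medium. Fluoride can compromise membranes while optical density looks healthy, so a phosphate group does not guarantee retention. *Pseudomonas putida* fed fluoride leaves most of its 5′-FDRP in the broth. Export may contribute, and your species may behave differently.

Next, repeat the culture, saving medium, wash and cells before fluoride and at roughly 2, 24 and 48 hours. Spike a duplicate pellet before extraction, because heating and drying can also erase a signal. Convert each reading to an amount (concentration × volume ÷ recovery) for the same culture volume, and judge the construct by the sum.

To check the membranes, stain the engineered and parent strains with propidium iodide after a day in NaF, matched NaCl or unsupplemented medium. Normalize to cell density. A rise with NaF alone indicates fluoride-associated damage, though it does not prove how the product escaped.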